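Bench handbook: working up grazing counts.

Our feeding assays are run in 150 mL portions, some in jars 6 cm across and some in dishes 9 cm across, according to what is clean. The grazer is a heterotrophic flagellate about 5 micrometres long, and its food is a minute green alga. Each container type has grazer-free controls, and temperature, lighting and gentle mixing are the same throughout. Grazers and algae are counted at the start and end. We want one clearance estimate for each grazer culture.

Use the standard calculation for both container types. Vessel proportions matter for cladocerans such as Daphnia and Moina, which clear less when the water is deep relative to its width, probably because they spend longer swimming against gravity and rest more. Our grazer is a microbe swimming at a Reynolds number far below one, so that mechanism is not expected to operate. There is no need to match depth-to-diameter ratios on its account.

1. Match each grazed vessel to controls from the same run and container type. These account for algal growth and losses unrelated to feeding.

2. Confirm that grazed and control vessels began at the same algal density. The formula compares final counts and assumes a common starting point.

3. Find the mean number of grazers in each vessel as N = (N1 − N0)/ln(N1/N0), where N0 and N1 are the starting and final totals. Flagellates can divide during an assay, so using the starting total could overstate feeding per cell. If the totals are equal, use that number.

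4. Calculate clearance as V × ln(Cc/Cg)/(Nt). Here V is 150 mL, Cc is the mean final algal density in the controls, Cg is the final density in the grazed vessel, and t is the time in hours. Multiply by one million to obtain nanolitres per cell per hour, which is a more convenient unit.

5. Inspect the rates and recount any doubtful samples. Keep small negative values unless you find a mistake, because counting noise can produce them and discarding them biases the mean upward.

6. Pool the jars and dishes for each culture within a run. Count each vessel once, since repeated counts of one sample are not independent replicates.

7. Report the mean, its confidence interval, the temperature and the starting food density, so that others can compare rates under similar conditions.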